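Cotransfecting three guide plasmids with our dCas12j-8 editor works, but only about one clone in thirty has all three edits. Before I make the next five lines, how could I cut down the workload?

I'd put all three guides on one plasmid and enrich for strongly expressing cells before cloning. One in thirty is about what you'd expect if each site edits independently in a third of cells. Raising that to 60% would give about one in five.

1. Check your existing genotypes. If one site lags, test two or three replacement guides there. Test new guides in bulk before starting each line, since the weakest limits your yield.

2. Combine the guides. Start with a single U6 repeat-spacer array, without tRNAs or ribozymes. It's cheap to build, and activity-enhanced dCas12j-8 editors can use it about as well as separate guides in HEK293T despite their inactive RuvC site. Other cells or spacers may differ, so check every position against your three-plasmid mix at equal total guide DNA. If the array trails, try reordering spacers or adding a terminal repeat or 3′ ribozyme, or fall back on three separate U6 cassettes. Use a recombination-resistant strain and sequence the whole plasmid.

3. Enrich for the editor. Link it to a fluorescent marker and sort the brightest 10 to 20% of live cells at 48 to 72 hours. Without a sorter, use two to three days of puromycin selection with a linked resistance gene. An editing-activated reporter is better still if you have one, because it selects for activity.

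4. Sequence the pool before cloning. Measure all three sites around day five and freeze a backup. If editing is still low, transfect again, which is much less work than screening extra plates.

5. Genotype before expanding. Split colonies into duplicate 96-well plates and use crude lysates. Screen the weakest site first, or pool barcoded amplicons from all three. At one in five, 24 clones give about a 97% chance of at least two positives, though you'll need more if those positives include partially edited clones and you need every allele changed.

If any of the five lines share edits, make that intermediate once and build from it. For a stubborn combination, clone the hardest edit first and add the others in a second round. Try enrichment with your current plasmids while you build the new ones, as it may be enough by itself.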